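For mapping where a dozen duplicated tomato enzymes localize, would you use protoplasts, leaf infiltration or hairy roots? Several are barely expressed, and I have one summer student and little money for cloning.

I'd use leaf infiltration in Nicotiana benthamiana, which is cheap, easy to learn and gives images in two to three days. Clone each coding sequence into one 35S or ubiquitin promoter vector with C-terminal GFP, so low native expression won't matter. Tag the N terminus instead where a C-terminal targeting signal is predicted, and synthesize only the genes you can't amplify.

Infiltrate four-week-old plants with Agrobacterium at an OD600 of 0.1 to 0.3, alongside a red organelle marker. Score dim cells, since overexpression can mislocalize proteins, and sequence every clone because paralogs are easily confused.

Use tomato protoplasts to confirm the few paralogs that differ. If a scarce enzyme loses a location under its native promoter, an abundant paralog there might be hiding it, so compare wild-type protoplasts with that paralog's knockout, if one exists. Hairy roots take about a month, so they're worthwhile mainly for root-specific questions or native promoter work.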